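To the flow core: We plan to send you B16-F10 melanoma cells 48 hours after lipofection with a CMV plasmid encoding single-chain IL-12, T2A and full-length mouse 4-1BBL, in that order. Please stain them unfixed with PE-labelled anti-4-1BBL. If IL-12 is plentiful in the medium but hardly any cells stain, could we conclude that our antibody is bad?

Your plasmid asks one ribosome to make a secreted protein and then a type II membrane protein, whose N-terminus must stay in the cytosol. Products that share a reading frame need not be delivered independently. The reason is unknown, but exporting the first may disturb insertion of the second.

With IL-12 ahead of 4-1BBL, surface ligand nearly vanishes while secretion looks normal. A good antibody would have almost nothing to bind, and you would replace it for no reason.

Please put the ligand first before booking. Place full-length 4-1BBL directly after the Kozak sequence, with no added signal peptide and no stop codon, then T2A, then IL-12 with its p40 signal peptide. Accept the remnant on the ligand's C-terminus, which matters far less than the order. Also send cells given the two genes on separate plasmids at equal total DNA mass, and we will judge the antibody on those.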